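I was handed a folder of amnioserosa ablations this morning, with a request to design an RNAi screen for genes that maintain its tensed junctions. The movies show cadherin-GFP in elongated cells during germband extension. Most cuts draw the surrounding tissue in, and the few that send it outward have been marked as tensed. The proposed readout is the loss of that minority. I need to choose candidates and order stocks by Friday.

Before ordering, I need to know whether that minority is real. These thin cells overlap, with nuclei under their neighbours' junctions, and outward motion tends to accompany nuclear hits. A knockdown that merely shifted nuclei could pass my screen.

Cadherin alone can't settle this, and the association isn't a proven mechanism. I'll cross in histone-RFP, image through the nuclei before and after firing, and purposely cut both above them and well clear. I'll judge damage with direction hidden. If outward responses vanish when nuclei are untouched, I have no tensed subset to screen.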